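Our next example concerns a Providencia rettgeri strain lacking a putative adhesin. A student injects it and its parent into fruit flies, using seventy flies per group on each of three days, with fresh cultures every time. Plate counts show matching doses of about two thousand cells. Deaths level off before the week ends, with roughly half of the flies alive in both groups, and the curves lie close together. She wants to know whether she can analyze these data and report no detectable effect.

Before accepting matching curves, ask what happened to the animals given the parent. If all of them died, the assay may have been saturated, with even a mildly weakened mutant able to overrun the host. In that case, you would step the dose down about threefold at a time until a few survived, and compare the strains again.

Here, half of the flies survive the parent. The outcome already hangs in the balance, and a weaker strain has ample room to leave more flies alive. Nor are these survivors flies that happened to draw no bacteria from the suspension, since that chance is negligible at two thousand cells. Further dilution is unlikely to help, and could leave her fewer deaths to analyze.

So she should go ahead. She runs a log-rank test against the concurrent parent, stratified by experimental day, and presents time to death and final survival with confidence intervals. If the test agrees with the plots, she reports no detectable effect of the deletion under these injection conditions.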